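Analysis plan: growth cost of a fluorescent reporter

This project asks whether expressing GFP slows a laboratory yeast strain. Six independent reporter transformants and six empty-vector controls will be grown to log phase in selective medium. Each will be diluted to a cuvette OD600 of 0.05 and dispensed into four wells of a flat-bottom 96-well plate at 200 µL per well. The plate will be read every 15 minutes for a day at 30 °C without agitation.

The standard comparison of growth curves is appropriate. Static wells become unreliable when founders are so sparse, around OD600 0.001 or less, that they grow into isolated colonies which the beam samples unevenly. These wells start at 0.05 in 200 µL, comfortably above the roughly 0.01 that ordinarily gives a continuous lawn. The inoculum therefore needs no change.

After blank subtraction, we will regress the natural logarithm of OD on time for each well. The same OD window, above background and within exponential growth, will apply throughout. The four slopes from each transformant will be averaged, because those wells are technical replicates. We will take the routine look at the plate when the run ends and record any bubbles or contamination.

The six reporter means will be compared with the six control means by a two-sample t-test. We will report the rate difference with its confidence interval and express the cost as 1 − (mean reporter rate/mean control rate). The conclusion will apply to static growth in this medium.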